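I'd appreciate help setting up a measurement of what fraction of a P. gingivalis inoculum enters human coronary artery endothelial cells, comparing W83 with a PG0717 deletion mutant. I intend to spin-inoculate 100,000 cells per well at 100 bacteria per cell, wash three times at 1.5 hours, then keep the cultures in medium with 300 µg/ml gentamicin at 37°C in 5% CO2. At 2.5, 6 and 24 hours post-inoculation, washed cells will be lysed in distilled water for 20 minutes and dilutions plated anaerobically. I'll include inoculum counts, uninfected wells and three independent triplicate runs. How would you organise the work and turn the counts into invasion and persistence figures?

Let's imagine we finish with tidy triplicates, sterile uninfected wells and accurate inoculum counts, yet the invasion figure is wrong. Working backwards, we have called every colony intracellular, and none of those controls shows that the bacteria outside the cells died.

That failure is likely here. Gentamicin uptake depends on respiration-driven membrane energisation, and anaerobes such as P. gingivalis are intrinsically resistant. Gentamicin is even used in media that select for them. We cannot count on 300 µg/ml, or an hour in air, to clear this fairly aerotolerant organism. We add ten million bacteria per well, so if just 1% remain attached and alive, those 100,000 colonies would equal a true invasion of 1%. A difference in adhesion or oxygen tolerance could then masquerade as an invasion phenotype.

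We should add metronidazole, conventionally 200 µg/ml alongside the gentamicin for one hour. Its activation needs reducing conditions, so we first test killing of both strains in cell-free wells under our actual medium and atmosphere, aiming for survivors well below 1% of the expected intracellular count. Metronidazole also enters host cells, so continuous exposure could depress persistence. We therefore pulse from 1.5 to 2.5 hours and wash, then give the later wells an identical pulse just before harvest, allowing for some intracellular killing. We also plate final washes, confirm location by inside/outside staining and check monolayer survival.

With killing validated, we run both strains together at matched growth phase, using separate wells for each time point. CFU per well is colonies times dilution factor times lysate volume divided by plated volume. Invasion is 100 times the 2.5-hour CFU divided by measured inoculum CFU, and persistence is 100 times the 6- or 24-hour CFU divided by the 2.5-hour CFU, calculated per strain and run. With gentamicin alone, we would be measuring surviving cell-associated bacteria, inside and outside together.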